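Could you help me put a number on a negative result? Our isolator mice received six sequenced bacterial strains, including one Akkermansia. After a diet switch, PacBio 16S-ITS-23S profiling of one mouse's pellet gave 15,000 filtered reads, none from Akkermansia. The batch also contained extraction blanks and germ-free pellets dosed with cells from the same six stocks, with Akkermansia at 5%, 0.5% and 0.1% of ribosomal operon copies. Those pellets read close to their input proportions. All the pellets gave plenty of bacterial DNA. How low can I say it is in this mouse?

You can use the ordinary sampling limit, which is about 0.02%.

A long-amplicon zero is unsafe when nobody knows how well the workflow recovers the strains in question. A genus making up a tenth of a community can then yield no reads, despite deep sequencing and detections in other animals. Your mice, however, received just one Akkermansia strain, and your dosed pellets show proportional recovery of that strain at low abundance, in feces, among the same five companions. Here is how to proceed.

1. Confirm that the dosed pellets and the experimental pellet were analyzed with the same length filter, denoising settings and reference database. Laboratories have had mixed results with recovery, so your own controls are the evidence to check.

2. Look over the blanks as usual, and use only retained bacterial reads as the denominator. If all the filtered reads qualify, N is 15,000.

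3. Set the relative recovery, r, by dividing the observed Akkermansia share in the controls by its input share. Yours is approximately 1.

4. Calculate the one-sided 95% bound as 3/(N × r). That is 3/15,000, or 0.02%. The 3 arises because a count expected to average three comes out as zero about 5% of the time.

5. Express the bound as a share of ribosomal operon copies. Your strains may carry different numbers of operons, so the share of cells could differ.

6. Report it with its support: "Akkermansia was not detected in 15,000 reads, giving an approximate 95% upper limit of 0.02% of bacterial operon copies. The administered strain was recovered proportionally from fecal controls."

You do not need a second assay for this statement. It allows that the strain may persist below the limit, and it applies to this strain and protocol. Repeat the dosed pellets if you change either one.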